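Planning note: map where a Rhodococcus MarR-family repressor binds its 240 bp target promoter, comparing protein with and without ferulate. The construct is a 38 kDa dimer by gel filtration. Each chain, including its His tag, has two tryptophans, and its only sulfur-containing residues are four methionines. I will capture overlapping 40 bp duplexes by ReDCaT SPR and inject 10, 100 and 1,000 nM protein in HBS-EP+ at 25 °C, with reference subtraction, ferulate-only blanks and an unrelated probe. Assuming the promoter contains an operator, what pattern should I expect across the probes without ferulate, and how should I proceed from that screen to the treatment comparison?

Without ferulate, you should expect binding on one probe or a few neighbours, with the rest near the unrelated control. MarR dimers usually recognise an inverted repeat of roughly 15–20 bp, so overlaps of at least 20 bp should present a typical site intact somewhere. A second operator could give a second cluster. Specific binding may appear at 10 nM and should be clear by 100 nM, whereas a general rise at 1,000 nM suggests nonspecific association. Normalise to captured DNA: one 38 kDa dimer on a roughly 25 kDa duplex should give a response of the same order as the capture itself.

Little threatens that pattern. Some MarR proteins lose DNA binding through cysteine oxidation, which would matter in a buffer without reductant, but yours has no cysteines. The EDTA could disable a metal-dependent regulator, but nothing you describe suggests one. Gel filtration supports the expected dimer, and the tryptophans allow a usable concentration measurement by absorbance.

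For the comparison, take the strongest specific probe, run a finer protein titration and choose a concentration near half-saturation, since excess protein can conceal weakened affinity. Inject that concentration after preincubation with increasing ferulate, keeping pH and solvent matched. Your ferulate-only blanks and reference subtraction cover bulk refractive effects, and ferulate is too small for its own mass to obscure protein release.

The remaining issue is what an unchanged response would mean. As I recall, several hydroxycinnamate-responsive MarR proteins, including Rhodococcus CouR, sense the CoA thioester instead of the free acid. Cells make that thioester from ferulate, but your purified system cannot. I don't know whether your protein belongs to this group, and it would not affect the mapping.

Run the screen as planned and proceed to the ferulate titration. The main risk is a misleading negative at that second stage, so if ferulate does nothing, test feruloyl-CoA before calling the repressor unresponsive.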